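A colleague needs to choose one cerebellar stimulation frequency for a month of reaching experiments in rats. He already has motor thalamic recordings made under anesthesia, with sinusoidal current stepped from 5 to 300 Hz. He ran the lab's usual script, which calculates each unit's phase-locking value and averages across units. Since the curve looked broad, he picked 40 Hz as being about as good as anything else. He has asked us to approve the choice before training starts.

Most people would start by reading the frequency off that average curve, but it can be most depressed exactly where stimulation works best. In anesthetized rats, thalamic cells driven at around 80–125 Hz often prefer two phases half a cycle apart, probably reflecting oppositely oriented Purkinje cells. Their contributions to the usual score cancel. Even with one peak holding twice the spikes of the other, two thirds of the score is lost. The choice should wait for the following reanalysis.

He should first clean the traces with a moving cycle-averaged artifact template and compare spike waveforms around the cycle. A notch at the fundamental is inadequate, because leftover harmonics can produce two false peaks. Losing spikes at both current extremes can do the same.

Next comes the step most likely to change his decision. For each unit at each frequency, he should plot the phases θ and calculate PLV2 = |mean(exp(2iθ))| beside his existing PLV1 = |mean(exp(iθ))|. Opposite phases coincide once doubled. A unit with N spikes counts as responsive if the higher score passes a conservative 4.2/√N. He should confirm the chance level with false periods unrelated to the stimulus or its harmonics, especially for bursty units, and allow for the many frequencies tested.

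He can then plot both tuning curves with the share of responders that are bimodal, meaning that PLV2 is greater than PLV1. The curves should stay separate, since PLV2 demands peaks half as wide for an equal score. As a further check, each peak's unwrapped phase should change with frequency at a slope that, in radians per hertz divided by 2π, implies about 5 ms.

He should favor a frequency that recruits many strongly locked units on either measure and still does so when the cutoff moves. Tuning may differ without anesthesia, so a short awake recording should confirm it before the month begins.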